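A nematode geneticist would naturally assume that adding auxin to plates, to destroy a tagged protein, leaves the worms' meals unchanged. Yet high doses from ethanol stocks can thin their bacterial food, for unknown reasons. More generally, whenever feeding goes unchecked, hunger can pass for a biological defect.

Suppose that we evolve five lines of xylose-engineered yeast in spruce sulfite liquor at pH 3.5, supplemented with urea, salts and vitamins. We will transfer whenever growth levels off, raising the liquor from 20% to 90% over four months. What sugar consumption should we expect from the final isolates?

Here too, nobody has established that the food suffices, so a limit set by diet could be attributed to the organism.

| | Worms | Yeast |
|---|---|---|
| Possible shortfall | Thin lawn | Lean supplement |
| Symptom | Poor growth | Plateau before xylose, which is used last |
| Mistaken culprit | Protein loss | Inadequate xylose pathway |

Expect better tolerance, quite possibly with xylose left over, since early stalling probably removes selection for using it. Unlike a plate assay, evolution carries its history forward, so better feeding at the final test may rescue nothing.

**What to do:** Give most lines 10 g/L yeast extract from the outset. Restart at OD600 0.1 or less, and confirm xylose consumption before transferring. Screen isolates for residual xylose in concentrated urea-mineral liquor, where some extract-evolved lines keep their ability and others grow poorly.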